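A criterion fashioned from ordinary positives makes its mistakes among the unusual ones. On an immunoblot, the junction protein claudin-23 from colon cells can run at several times its expected size, probably because it stays assembled in detergent. Trimming the membrane to the expected position makes it seem absent.

In clone tracking, cells are counted by sequencing the DNA beside an inserted vector. Demanding a close match to the reference genome can erase a dominant clone, possibly because its flanking sequence differs. In both cases the loss is systematic, and repetition reproduces it. Consider a problem of allocating replicates.

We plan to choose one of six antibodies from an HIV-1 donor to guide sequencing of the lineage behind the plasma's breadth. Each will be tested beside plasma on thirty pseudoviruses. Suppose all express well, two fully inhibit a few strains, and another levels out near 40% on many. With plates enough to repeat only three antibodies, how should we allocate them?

The allocation depends on a shortlist, and a shortlist with a fixed entry requirement denies atypical candidates any further test. Ranking by IC50 coverage cuts away everything below 50% inhibition, as trimming removes the high band. The partial inhibitor's results then fail together, like the missing clone's reads. The repeats, and later the sequencing, could go to the wrong lineage.

An antibody with low plateaus can nevertheless carry the specificity responsible for plasma breadth. Before shortlisting, fit curves with unconstrained tops and calculate the concentration giving 20% absolute inhibition throughout. Reserve wells to validate this provisional cutoff: an irrelevant antibody should never reach it, and weak neutralizers should stay narrow. Give the repeats to antibodies whose IC20 calls best overlap the plasma's and whose values correlate most negatively with plasma ID50, even if their IC50 coverage is poor.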